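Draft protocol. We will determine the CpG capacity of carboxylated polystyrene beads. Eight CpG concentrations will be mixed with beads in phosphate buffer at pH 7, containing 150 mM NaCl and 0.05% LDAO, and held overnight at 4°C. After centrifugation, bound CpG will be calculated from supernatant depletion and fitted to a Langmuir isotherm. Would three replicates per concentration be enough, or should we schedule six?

Comments. Every point on the curve assumes that material spins down for a single reason. Where there are several, the favoured one is overestimated, and replication merely makes the wrong value precise. Cell biologists meet this when they call an entire mitochondrial pellet aggregated, although some disperses on sonication and may just be poorly extracted membrane.

Your negatively charged beads should bind little CpG, so any other loss could supply most of the fitted capacity. LDAO at 0.05% can cause one, apparently precipitating CpG without visible haze even in neutral saline. That makes it the leading suspect for partial depletion with negatively charged aluminum adjuvants, and it affects adjuvant-free controls too. It isn't seen consistently between laboratories, and for your beads it remains a possibility to settle before choosing replicate numbers.

1. Prepare bead-free triplicates across your CpG range with no LDAO, 0.004% and 0.05%.
2. Incubate and spin as drafted, then read A260 against matched blanks.
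3. Divide each concentration by its detergent-free counterpart to obtain recovery.
4. Run the isotherm only where recovery is complete within error, using the scatter to guide replication.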